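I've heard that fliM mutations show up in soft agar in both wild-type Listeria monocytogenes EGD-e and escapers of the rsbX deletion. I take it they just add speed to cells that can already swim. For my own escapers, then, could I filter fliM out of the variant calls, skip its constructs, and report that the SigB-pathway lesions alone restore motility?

I'm treating one possibility as settled. The fliM changes probably reflect assay adaptation, but they may also work with the SigB lesions to allow escape. Appearing in wild type only shows that they arise without the defect.

I'll check identically selected wild type, group escaper changes by pathway, and leave fliM in at a lower rank. In the unselected deletion I need a SigB lesion alone, the fliM allele alone, and both, plus that allele in wild type. I'll build all four and score within a day, before fresh escapers emerge.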